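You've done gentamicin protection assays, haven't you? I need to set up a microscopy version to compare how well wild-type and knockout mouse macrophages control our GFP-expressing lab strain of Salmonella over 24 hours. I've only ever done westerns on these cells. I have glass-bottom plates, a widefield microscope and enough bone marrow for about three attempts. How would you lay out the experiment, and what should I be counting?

I haven't done bench work myself, but I'd fix parallel plates at 2, 8 and 24 hours and count bacteria per infected macrophage. Use your first attempt as a small pilot and the other two for the comparison. Freeze spare marrow, since you'll ideally want three mice per genotype.

Differentiate for seven days in M-CSF, then seed about 40,000 cells per well of a 96-well plate overnight without antibiotics. Put both genotypes on every plate, with triplicate wells and uninfected controls. Use stationary-phase bacteria, because invasive log-phase Salmonella rapidly kill macrophages, and opsonise in 10% mouse serum for 20 minutes. Pilot MOIs of 2, 5 and 10, aiming for one to three bacteria per infected cell, and check that your strain is gentamicin sensitive.

Spin the bacteria on at 300 g for five minutes, incubate for 30 minutes at 37°C and wash three times. Add 100 µg/ml gentamicin for an hour, then keep it at 10 µg/ml, since prolonged high doses reach intracellular bacteria. Fix in 4% paraformaldehyde for 15 minutes and stain with DAPI and far-red phalloidin. Anti-Salmonella staining before permeabilisation will identify any bacteria left outside.

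Take short z-stacks at 40x or 60x, choosing fields in DAPI and keeping exposures constant. Score at least 100 infected cells per condition blind, recording percentage infected, bacteria per infected cell and macrophages per field. That last count matters because losing heavily infected cells can look like good control. When bacteria become too crowded, use bins of 1 to 5, 6 to 10 and over 10, or integrated GFP per cell. Compare each genotype with its own 2-hour value to separate uptake from growth, and treat mice as your replicates.

GFP can outlast viability, so lyse parallel wells in 0.1% Triton X-100 and plate for colonies at 2 and 24 hours. This also gives you a result if the imaging disappoints.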